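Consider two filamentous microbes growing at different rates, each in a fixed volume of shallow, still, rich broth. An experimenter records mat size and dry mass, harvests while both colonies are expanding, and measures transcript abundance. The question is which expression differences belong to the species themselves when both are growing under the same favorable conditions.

Harvesting by visible growth fails because biomass keeps accumulating after free amino acids are exhausted. At fixed volume, concentration equals starting concentration minus cumulative net uptake divided by volume. Shallow broth therefore empties early, sometimes losing half by 20% coverage. Expression responds to what remains, differently in each species, so equal depletion does not cancel.

The quantity to match is thus f = spent amino acid concentration / uninoculated concentration. Pilot each species, harvest at similar f near 0.5 or above, and verify every dish. That threshold is provisional, so check it against earlier harvests.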